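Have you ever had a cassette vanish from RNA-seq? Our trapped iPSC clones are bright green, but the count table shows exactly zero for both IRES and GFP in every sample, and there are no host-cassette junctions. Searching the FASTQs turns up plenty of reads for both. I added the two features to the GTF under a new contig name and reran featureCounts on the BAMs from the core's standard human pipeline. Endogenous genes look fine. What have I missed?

You need to realign. The core's BAMs were made against a human reference without your cassette, so its reads were left unmapped or discarded, and junction reads were soft-clipped or lost. featureCounts only counts existing alignments, so adding a contig to the GTF gives exactly zero. Run samtools idxstats on one BAM and you should find that the contig is absent.

Add the cassette to the genome FASTA as its own contig, including everything from the splice acceptor through the poly(A) signal. Use the core's genome build and annotation, and match the FASTA name exactly to your GTF. Rebuild the index and realign every sample from the FASTQs, including the parental line as a negative control if you have it. Try one clone first.

In the GTF, label the cassette entry as an exon and give it a gene_id and transcript_id, since featureCounts ignores other feature types by default. I'd count IRES and GFP as one gene, because they share a transcript and fragments overlapping two separate genes are discarded as ambiguous. Check the annotated strand, too.

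The junctions need one more step, because host and cassette now sit on different contigs and look like a fusion. In STAR, start with --chimSegmentMin 12, --chimJunctionOverhangMin 12 and --chimOutType Junctions, then filter Chimeric.out.junction for your contig. A real trap should show several independent reads joining a host exon's donor to an acceptor in the cassette. Ordinary gene counts can hide the disruption, so also look for reduced exon coverage downstream of the insertion.

For a quicker look, search the FASTQs for the first 20 to 25 cassette bases after the splice site, in both orientations, and BLAT the adjoining sequence. A cryptic acceptor can remove those bases, so if that finds little, search for the start of GFP and follow the reads upstream until they leave the cassette. If GFP counts appear but junctions remain scarce, check for 3' bias, since poly(A) selection can leave little coverage that far upstream. In that case, 5' RACE from inside GFP on the unresolved clones is a better investment than deeper sequencing.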